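"No TNFα, so no recognition" is an easy mistake when testing T cells against healthy tissue. The cells may withhold this cytokine while plainly releasing granules, a response that probably needs less stimulation. A self-reactive receptor then gets cleared.

"No plaques, so no host" fails too. A bacteriophage can produce offspring without spreading through agar well enough to clear a visible spot, and counting phage in broth reveals the growth. Both shortcuts rely on a later step that real activity may never reach.

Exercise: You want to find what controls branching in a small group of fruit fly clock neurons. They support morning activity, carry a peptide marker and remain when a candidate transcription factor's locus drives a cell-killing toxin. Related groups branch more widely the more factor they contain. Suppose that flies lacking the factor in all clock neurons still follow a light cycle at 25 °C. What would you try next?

Solution: The case against the candidate rests on two extreme events failing to occur, and moderate effects slip beneath such tests. Transcription corresponds to recognition or phage growth, and cell death to cytokine or plaques. Unlike those examples, this one has a second coarse test, complete loss of entrainment, so two measurements need replacing. Otherwise you might discard the right gene.

Neurons spared by ablation may express enough factor to depend on it. In mice, deleting Brn3b reduces arbors even in the melanopsin subtype that expresses least, and entrainment persists in weakened form. In flies, this remains a possibility to check.

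Quantify transcript in the marked neurons by fluorescent in situ hybridization, with mutant brains as the negative control. If you find it, count and trace the cells, predicting branches sparser than their already modest norm. Then compare the strength and day-to-day timing of morning activity with those of controls.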